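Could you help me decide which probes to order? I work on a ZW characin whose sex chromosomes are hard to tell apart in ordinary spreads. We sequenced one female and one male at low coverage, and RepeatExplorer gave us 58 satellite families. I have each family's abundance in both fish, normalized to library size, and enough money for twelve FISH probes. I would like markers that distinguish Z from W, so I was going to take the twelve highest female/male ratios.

Spend at most six probes on biased families (ratio ≥ 2, no male reads, or ratio < 0.75). Take the most abundant first, but keep rare, strongly female-biased ones, which may be W-exclusive.

Choose the other six or more regardless of ratio, mixing your most abundant tandem families with moderate ones (roughly 0.1–0.25% of the genome). Autosomal copies can hide a W block, and equal amounts can occupy different arms of Z and W. Even your top ratio, with megabases of excess, could be an autosomal polymorphism. Hybridize several fish per sex, scoring position and brightness.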